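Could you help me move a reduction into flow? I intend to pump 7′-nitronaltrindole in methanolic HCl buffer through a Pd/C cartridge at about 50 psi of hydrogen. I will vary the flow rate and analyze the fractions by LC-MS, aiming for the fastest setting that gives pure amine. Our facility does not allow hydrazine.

Settle the acid before optimizing the flow rate. In batch, this substrate gives a monochlorinated amine over Pd/C in HCl buffer. Your cartridge brings the same ingredients together, so anticipate it in flow, although the amount is uncertain. Optimizing only for disappearance of starting material would miss it.

Raney nickel with hydrazine is the clean, established choice, but your rules make acetic acid the first thing to try. It gives a good yield in batch and should avoid chlorination.

Flush the lines, fit a fresh cartridge, and feed a small portion of free base with acetic acid. Adjust to complete conversion. For comparison, run a small portion in your HCl mixture afterward, on a separate cartridge. In positive mode, search both crude outputs for a distinct peak with m/z 464 about three times as intense as 466.

If both contain it, check the precursor and look for residual chloride. If neither does, either feed can go forward, with another analysis at scale. If only the HCl output does, flush again and optimize with acetic acid.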